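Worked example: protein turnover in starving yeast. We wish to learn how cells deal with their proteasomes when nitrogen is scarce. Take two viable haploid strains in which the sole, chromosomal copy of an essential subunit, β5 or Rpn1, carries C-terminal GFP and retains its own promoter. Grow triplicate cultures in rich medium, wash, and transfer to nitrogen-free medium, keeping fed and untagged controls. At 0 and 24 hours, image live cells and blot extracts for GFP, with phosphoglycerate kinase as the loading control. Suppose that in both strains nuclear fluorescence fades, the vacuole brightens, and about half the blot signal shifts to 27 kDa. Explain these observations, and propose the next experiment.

The obvious reading is that starving cells send proteasomes to the vacuole for destruction. Yeast proteasomes are concentrated in the nucleus, so the fluorescence has moved from their usual home to the cell's main degradative compartment. There, proteases digest the tagged subunit but largely spare the tightly folded GFP, which accumulates at 27 kDa.

This reading would fail if the bulky tag kept the subunits out of proteasomes, because we would then be watching the disposal of rejected parts. For that to explain the result, a large share of each fusion would have to remain unassembled. However, each fusion is the only source of an essential subunit, so these cells could not live without building it into working proteasomes. The native promoters give no reason to expect a large surplus, and the initial nuclear signal is where assembled particles belong. Two different proteins, one in the core and one in the regulatory particle, also behave alike. A small free pool could not account for half the signal.

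The route is most likely autophagy, which nitrogen starvation strongly induces. To test this, repeat the experiment with each fusion in atg7Δ and pep4Δ backgrounds, alongside the wild type. Include an earlier sample, at about 8 hours, because these mutants gradually lose viability when starved. Without Atg7, autophagosomes cannot form, so the vacuole should stay dark and little free GFP should appear. Without Pep4, delivery continues but digestion fails, so fluorescence should collect in autophagic bodies inside the vacuole while the fusion stays largely full length. Restoring ATG7 should restore both delivery and cleavage.

The first reading holds. Nitrogen-starved cells deliver both core and regulatory particles to the vacuole, and roughly half of the tagged pool has been degraded there by 24 hours.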